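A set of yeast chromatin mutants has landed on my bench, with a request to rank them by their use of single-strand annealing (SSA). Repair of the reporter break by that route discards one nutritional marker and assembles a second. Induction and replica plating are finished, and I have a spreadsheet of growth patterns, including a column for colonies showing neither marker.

The ranking hangs on that column. Treating it as end joining assumes that every assembled marker supports growth on a replica, and that can fail, perhaps through growth lag or silencing. I could undercount SSA by the whole column. There is little evidence on how widely this happens, so each mutant needs its own check.

I'll return to the nonselective plates and sequence junctions from at least 10–20 such colonies per strain, including the parent and a marker-positive clone for comparison. A blank PCR stays unresolved. I'll multiply the column by the fraction showing the SSA sequence, add the colonies already scored as SSA, divide by all colonies, and correct for uninduced background. That fraction gets a binomial interval. Wherever DNA and growth agree, the original score stands.

A mutant might also anneal slowly. I'll sample after induction for junction qPCR, normalize to each strain's 24-hour signal, and compare with cutting measured against an uncut locus. Survival, speed and junction type will each get their own column.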